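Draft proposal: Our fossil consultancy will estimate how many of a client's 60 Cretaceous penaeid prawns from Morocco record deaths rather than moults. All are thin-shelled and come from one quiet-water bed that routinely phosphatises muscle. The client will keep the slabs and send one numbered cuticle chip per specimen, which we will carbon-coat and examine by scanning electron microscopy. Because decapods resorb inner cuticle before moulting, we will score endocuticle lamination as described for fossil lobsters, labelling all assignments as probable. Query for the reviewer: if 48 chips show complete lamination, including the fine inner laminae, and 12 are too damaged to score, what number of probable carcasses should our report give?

I can turn complete lamination into a carcass count only if a moult from these prawns would look different. Preparation seems an unlikely source of false lamination, since a thin carbon coat will not create an ordered stack of layers. Mineral growth can produce banding, but early phosphatisation can also copy real structure faithfully. I am willing to take the laminae as biological, and the 12 damaged chips simply remain unknown.

What I cannot dismiss is a moult that keeps its fine inner laminae. The criterion comes from lobsters, which have thick, heavily calcified cuticle with a great deal to resorb. Penaeid cuticle is thin and lightly mineralised, and resorption need not leave the same recognisable gap. Even if some layers were lost, the remaining stack might look complete without a known intact example for comparison. Finding the same state in all 48 readable chips does not reassure me. A bed full of carcasses would give that result, but so would a feature shared by carcasses and moults. Calling the assignments probable does not separate those explanations.

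Does the setting help? Quiet water can preserve articulated moults as well as bodies. The bed's phosphatised muscle shows that carcasses were buried there, but not what fraction of this collection they represent. It does offer much more direct evidence for individual specimens, because a moulting animal takes its muscle with it. That evidence would be on the slabs, which the proposal leaves unexamined with the client. Missing muscle would not prove moulting, since it could have decayed or be hidden, so this would yield a minimum.

I would give no carcass number from the chips alone, reporting 48 completely laminated and 12 unscorable. The risk that penaeid moults also look complete is unproven, but I judge it substantial. Revise the proposal to inspect all 60 slabs at the client's premises for phosphatised muscle, and report muscle-bearing specimens as the minimum number of probable carcasses, leaving the rest undetermined.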